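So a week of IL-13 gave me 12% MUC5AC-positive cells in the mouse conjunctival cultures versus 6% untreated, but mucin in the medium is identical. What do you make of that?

My best guess is that IL-13 has given you more cells storing mucin without much extra release. Production and secretion are regulated separately, and goblet cells can hold most of their MUC5AC until stimulated.

The other main possibility is that the measurement hides a difference. Secreted MUC5AC clings to the cell layer and can be lost when you spin the medium. A lectin or PAS assay also detects shed membrane mucins and serum glycoproteins, so use a mouse-reactive MUC5AC immunoassay, with a medium blank and a dilution series to check you are in range. Count positive cells per well too, since the percentage could double through loss of other cells.

Next time, wash matched wells gently, rest them in serum-free medium for two hours, then give vehicle or 100 µM carbachol for another two. Measure MUC5AC in the medium pooled with a gentle surface rinse, and separately in the lysate, across three independent preparations.

More in the lysate and after carbachol would confirm a larger releasable store. If only the lysate rises, try 100 µM UTP or 1 µM ionomycin before concluding that the cells secrete poorly. If neither rises despite more positive cells, they probably contain little mucin each, and I would extend IL-13 to 14 days.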